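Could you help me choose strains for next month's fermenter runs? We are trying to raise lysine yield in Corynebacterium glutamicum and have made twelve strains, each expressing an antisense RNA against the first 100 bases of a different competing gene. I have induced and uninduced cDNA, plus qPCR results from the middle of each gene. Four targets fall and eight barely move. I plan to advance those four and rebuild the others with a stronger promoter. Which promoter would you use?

Hold off rebuilding, because those eight may already work. Antisense can deplete its binding site while sparing the downstream RNA that your assays detect.

Retest all twelve using a forward primer near +20, inside the targeted region, and a reverse near +180, outside it. This requires continuous message and cannot exponentially amplify antisense or plasmid. Choose strains using that amplicon's 2^(−ΔΔCt) together with lysine yield.

Findings on such local loss differ between labs, so compare each result with its mid-gene value. Where neither falls, check antisense expression and enzyme activity before changing promoters.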